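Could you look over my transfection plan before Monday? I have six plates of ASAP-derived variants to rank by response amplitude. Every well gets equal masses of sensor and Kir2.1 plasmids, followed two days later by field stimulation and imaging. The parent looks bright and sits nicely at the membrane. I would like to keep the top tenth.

Replace Kir2.1 first, trying Kir2.2 at a DNA dose set by measured resting potential. Independently of its current, Kir2.1 weakens these sensors, sometimes by half or more, and shifts their curves toward positive voltages. The penalty depends on expression and on single mutations, so your top tenth could simply be the most resistant.

Before committing the plates, clamp the parent and a few variants from −120 to +80 mV, both alone and with Kir2.2. Go ahead if their fractional fluorescence changes, midpoints and rank order stay nearly the same.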